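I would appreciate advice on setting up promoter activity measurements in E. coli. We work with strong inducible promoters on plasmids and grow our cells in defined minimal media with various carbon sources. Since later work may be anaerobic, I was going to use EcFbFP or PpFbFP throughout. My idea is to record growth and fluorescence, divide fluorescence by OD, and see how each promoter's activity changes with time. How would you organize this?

I would use iLOV, and check it against YFP or GFP before drawing conclusions. At high expression in minimal medium, both proteins you propose can make a steady promoter appear to switch off, particularly on glycerol. They are partly degraded, and their synthesis may also exceed the flavin supply. The evidence covers few conditions, so test yours.

Make constructs that differ only in the reporter, and grow them aerobically in one host, across your carbon sources and several inducer concentrations. Excite iLOV at 450 nm and read at 495 nm. Define c as fluorescence/OD less the value for nonexpressing cells.

During exponential growth, fit ln(OD) and ln(c) against time to get slopes μ and s. Net fluorescence production per biomass is then c(μ + s), and s near zero means steady state.

Believe a trend only if the YFP or GFP strain shows it too. Otherwise, blot equal biomass at three exponential-phase times to distinguish falling protein from dark protein, and change reporter or conditions. For anaerobic work, verify iLOV against mRNA.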